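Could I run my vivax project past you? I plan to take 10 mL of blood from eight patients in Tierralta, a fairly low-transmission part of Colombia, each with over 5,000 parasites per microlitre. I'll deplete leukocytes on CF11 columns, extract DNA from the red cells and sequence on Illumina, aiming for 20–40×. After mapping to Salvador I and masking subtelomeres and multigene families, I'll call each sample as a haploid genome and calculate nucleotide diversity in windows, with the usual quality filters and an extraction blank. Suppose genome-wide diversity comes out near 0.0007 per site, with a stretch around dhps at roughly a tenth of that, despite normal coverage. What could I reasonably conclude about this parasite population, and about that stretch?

Haploid calling assumes one clone per sample, and vivax blood doesn't always oblige, because relapses and repeat bites can combine lineages. A consensus would then hide minor alleles or stitch strains together. In a low-transmission area, though, I'd expect most infections to be single or dominated by one clone. Taking the majority allele still approximates drawing one parasite per patient, so a couple of mixed samples should alter pairwise diversity only modestly. They would hardly cause a tenfold drop at one locus. At 20–40×, you can spot substantial mixtures from intermediate allele fractions and recalculate without them.

The other assumption is that your eight genomes are reasonably independent. Low transmission favours inbreeding, so some may be close relatives. One identical pair among 28 comparisons would lower the mean by only about 4%, but extensive relatedness or a bottleneck would make low-diversity windows more common by chance. That matters mainly for interpreting dhps, so check pairwise sharing and see how unusual the stretch is in depth and length against the rest of your genome. Normal coverage already argues against a deletion or mapping failure.

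You could reasonably conclude that this population retains substantial diversity despite low transmission, with two parasites differing at about one base in 1,400 of the accessible genome. That figure excludes the highly variable families you masked and describes Tierralta rather than all of Colombia. If the dhps stretch stands out across several windows, its likeliest explanation is a selective sweep, plausibly from sulfadoxine exposure, since vivax encounters drugs given for falciparum. A shared haplotype carrying a resistance-associated substitution such as A383G would strengthen that reading. I'd report it as a strong candidate sweep, while recognising that eight genomes can't date the selection or demonstrate clinical resistance.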